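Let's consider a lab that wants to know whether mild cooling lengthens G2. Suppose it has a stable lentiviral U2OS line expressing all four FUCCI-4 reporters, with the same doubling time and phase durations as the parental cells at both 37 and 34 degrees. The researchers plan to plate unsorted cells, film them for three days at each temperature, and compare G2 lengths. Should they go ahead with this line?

Some of you will want to send them back to the cloning bench. You remember that the histone marker, H1-Maroon1, may slow proliferation when U2OS cells carry it stably after lentiviral transduction. That is why we delete it by default when making a new line. It costs little, and the other three reporters can distinguish G1, S, G2 and M.

But look at what this lab already has. Its cells grow as fast as their parents and spend the same time in each phase, at both temperatures. Whether a slowdown would come from the fusion, the viral dose or the selection makes no difference here, because this line has none. Rebuilding would take time and, at best, give them the agreement they have now. They would also lose a nuclear label that helps them follow cells through division. And since they are plating unsorted cells, there is no G1 gate to redraw.

So the answer is yes. They should keep all four reporters, record the movies and compare G2 as planned.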